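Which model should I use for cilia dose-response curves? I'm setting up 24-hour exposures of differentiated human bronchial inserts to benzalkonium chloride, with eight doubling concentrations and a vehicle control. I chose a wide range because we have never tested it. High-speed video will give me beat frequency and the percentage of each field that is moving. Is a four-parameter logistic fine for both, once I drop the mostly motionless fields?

Which inserts you fit matters more than the model. Your upper doses may kill the epithelium, and dead cultures don't always look still. Moving area can fall and then climb again, carrying a believable frequency with it, because both are computed from the same intensity changes. Detached cells might be responsible, though nobody has established that.

Test every filmed insert independently. Take basolateral medium for lactate dehydrogenase (LDH), record your videos, wash, read transepithelial resistance and run resazurin. Express viability as 100 × (sample − blank)/(vehicle − blank) within each donor and run.

Remove an insert from both curves when viability is below 50% and LDH, resistance or histology backs that up. Plot it with a separate symbol as cytotoxic. Neither resistance nor LDH alone justifies removal, since injured tissue can recover. There is no validated cutoff, so settle yours with pilot histology, then refit at 30%, at 70% and without exclusions.

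Keep those mostly motionless fields from living inserts in the area curve, because they show impairment. Use their frequency only if area exceeds noise and you can see beating. If too few doses remain for a logistic, give the highest no-effect and lowest effect doses.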